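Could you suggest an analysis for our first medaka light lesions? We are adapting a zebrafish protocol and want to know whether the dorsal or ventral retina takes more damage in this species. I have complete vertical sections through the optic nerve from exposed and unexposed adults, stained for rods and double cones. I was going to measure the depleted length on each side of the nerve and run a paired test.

Divide each section halfway along the retinal arc. In zebrafish, the nerve lies ventral of that point, so splitting there calls central damage dorsal and can reverse the rod result. Your tracings will show whether medaka share this offset.

Trace from the ventral to the dorsal margin to get length L. For rods and double cones separately, locate the lesion's start, a, and end, b, against unexposed retina. Ventral extent is max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). Divide both by L/2, then run your paired test.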